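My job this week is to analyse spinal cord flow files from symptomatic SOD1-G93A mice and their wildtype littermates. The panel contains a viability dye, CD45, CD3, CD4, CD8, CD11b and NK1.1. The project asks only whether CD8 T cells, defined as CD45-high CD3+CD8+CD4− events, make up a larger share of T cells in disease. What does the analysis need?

Most people would draw the standard T cell gates and compare percentages. Before doing that, I should think about NK1.1, given the tissue.

In symptomatic SOD1-G93A cord, microglia and other myeloid cells stain for it more frequently than in wildtype, with one antibody combination at least. Other groups' results vary, so anyone counting CD45+CD3−NK1.1+ events should inspect their own gate. They should remove any myeloid cells, using more than CD11b, and verify the rest with NKp46 or CD49b.

My numerator is CD8 T cells, however, and my denominator is all T cells. Neither is selected or rejected on NK1.1. A microglial cell that stains for it gains no route into either count, so the ordinary analysis fits.

First, I will check compensation with the single-stain controls and look at the time plot for unstable flow.

Second, I will remove debris, doublets and dead cells in the same way for both genotypes.

Third, I will select CD45-high events with lymphocyte scatter and gate the CD3+ population.

Fourth, I will plot CD4 against CD8 and count the CD8+CD4− cells, keeping the sample identities hidden while I set the boundaries.

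Fifth, I will calculate 100 × CD8 T cells ÷ all T cells for each mouse. I will record the event counts too, because healthy cord yields few T cells and small counts give noisy percentages.

Finally, I will compare genotypes with the mouse as the unit and give the difference with its confidence interval. I will describe it as a change in T cell composition, since that is what this ratio measures.

This question calls for no extra myeloid or NK markers. I will analyse the existing files with the standard T cell gates.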